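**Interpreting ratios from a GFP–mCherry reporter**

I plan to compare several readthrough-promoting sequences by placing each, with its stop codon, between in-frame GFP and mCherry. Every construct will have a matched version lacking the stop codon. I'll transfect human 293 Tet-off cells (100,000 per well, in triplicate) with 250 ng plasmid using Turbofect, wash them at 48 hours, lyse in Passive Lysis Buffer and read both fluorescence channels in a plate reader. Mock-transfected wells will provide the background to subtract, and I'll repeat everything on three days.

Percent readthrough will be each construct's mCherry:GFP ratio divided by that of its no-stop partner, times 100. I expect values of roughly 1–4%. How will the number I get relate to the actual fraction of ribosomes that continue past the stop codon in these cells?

The obvious reading is that 2% means about two ribosomes in a hundred pass the stop. Both colours come from one mRNA, so transfection efficiency and transcript abundance, including losses to nonsense-mediated decay, cancel. The no-stop partner corrects for mCherry's different brightness and maturation, since it sits in essentially the same fusion in both constructs.

What could undo this is that nearly all the GFP in your test construct is unfused, whereas all the control's GFP is attached to mCherry. Any difference in lifetime or brightness between those forms carries into the result. In particular, energy transfer to mCherry dims the fused GFP, raising the control ratio and lowering your estimate. However, both forms are normally long-lived, and the dimming is probably only 10–30% as a rough estimate, so a true 2% might read as 1.4–1.8%. Inserts of similar length should share much of that bias.

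The straightforward reading therefore holds. Your number approximates the fraction of ribosomes reading through in this reporter, probably slightly low, and is suitable for comparing your sequences.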